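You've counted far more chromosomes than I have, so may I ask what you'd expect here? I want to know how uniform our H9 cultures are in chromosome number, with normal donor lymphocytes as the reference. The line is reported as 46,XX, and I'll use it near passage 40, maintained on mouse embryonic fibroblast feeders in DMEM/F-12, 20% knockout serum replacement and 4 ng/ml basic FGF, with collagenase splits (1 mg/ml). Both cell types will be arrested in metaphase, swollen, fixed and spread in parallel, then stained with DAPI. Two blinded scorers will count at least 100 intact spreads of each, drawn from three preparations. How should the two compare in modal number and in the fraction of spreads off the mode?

The collagenase catches my eye first, because enzymatic passaging is associated with chromosome changes in hESCs. Could it, or the medium, be making abnormal cells? The main concern is repeated dissociation to single cells, which favours variants that survive it well, such as those with an extra 12 or 17. Collagenase leaves clumps, and feeders with serum replacement and 4 ng/ml FGF are conventional conditions. To shift the mode, a variant would have to take over much of the culture, which is possible but unlikely by passage 40. And any abnormal cells these conditions do produce belong in your answer, since you're asking how uniform your own cultures are. I wouldn't change the protocol.

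So I'd expect a mode of 46 in both, with the H9 probably showing more spreads off the mode. Pluripotent cells missegregate chromosomes more readily than briefly stimulated lymphocytes do. As rough guesses, I'd expect a few percent to 10% off the mode in lymphocytes, much of it from spreading and counting, and perhaps 10 to 30% in H9. I'm much surer of the mode than of those ranges. Most stray counts should be just below 46, with fewer above it.

With 100 spreads each, you should distinguish 5% from 20%, though not 5% from 8%. Plot both histograms, and read the H9 excess over lymphocytes as your approximate measure of mosaicism.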